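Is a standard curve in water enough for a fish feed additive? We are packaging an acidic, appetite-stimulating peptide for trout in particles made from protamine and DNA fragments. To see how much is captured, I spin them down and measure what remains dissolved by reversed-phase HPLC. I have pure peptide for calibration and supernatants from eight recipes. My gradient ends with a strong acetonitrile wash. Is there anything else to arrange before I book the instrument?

Yes, put protamine in every vial. Part of an acidic peptide can stay behind and come out one injection later, and even 98% acetonitrile may not prevent it. This is worst when protamine is scarce, so your standards can lose more than your supernatants. You would overestimate dissolved peptide and underestimate capture.

Remove the particles first, because extra protamine could alter binding. Then add 10 µL of 1.5 mg/mL protamine to 190 µL of each standard and each supernatant, whatever its recipe. Using the concentrations before this addition, capture (%) is 100 × (1 − dissolved/applied).

The resulting 75 µg/mL has only qualitative support from a single peptide and instrument, so test it on yours. Run your top standard with and without protamine, each followed by a protamine-only blank. The blank after the spiked standard should be essentially free of peptide. Peak area should also hold steady up to your highest total protamine. If either check fails, try more. Do not use the spike if it clouds the samples or overlaps the peptide peak.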